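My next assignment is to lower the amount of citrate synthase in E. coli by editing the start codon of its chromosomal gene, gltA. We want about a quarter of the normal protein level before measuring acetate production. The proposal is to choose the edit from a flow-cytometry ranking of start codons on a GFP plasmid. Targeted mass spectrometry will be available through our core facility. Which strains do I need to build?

Rankings like this come from changing one reporter's first codon, measuring fluorescence per cell and dividing by the ATG value. Every number belongs to that construct, however many cells the cytometer counts.

Among plasmid-borne GFP, RFP and lacZ in DH5α, ATG stays strongest and TTG equals or exceeds GTG. Their relative strengths, though, can move about twofold with identical upstream sequences and roughly tenfold with different ones. Noncanonical codons even change rank: CAA yields no detectable GFP but surpasses GTG in lacZ. Shifts that large would ruin my target of one quarter. How far this extends to the chromosome is unsettled, so my starting point is to measure at gltA itself.

1. I'll read about ten codons on either side of the start, marking any in-frame ATG, GTG or TTG.
2. I'll assemble a set of strains with ATG, TTG, GTG, CAA or a TAA stop at that position, leaving everything else alone.
3. I'll take three sequence-verified clones of each and harvest them at one growth phase in the same medium, supplemented so that strains lacking the enzyme can grow.
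4. I'll quantify citrate synthase by mass spectrometry and divide by the ATG level. This matters most, because neither acetate nor mRNA tells me how much enzyme is present.
5. If TAA or CAA leaves substantial protein, I'll suspect a second start.
6. If the values follow the ranking closely enough, I'll use it to shortlist codons and measure my final choice too. Otherwise, I'll try NNN at the start and screen for the desired level, confirming each hit because that approach is unproven for chromosomal genes.

I'll order the five-codon set now and schedule the acetate work once a strain measures near one quarter.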